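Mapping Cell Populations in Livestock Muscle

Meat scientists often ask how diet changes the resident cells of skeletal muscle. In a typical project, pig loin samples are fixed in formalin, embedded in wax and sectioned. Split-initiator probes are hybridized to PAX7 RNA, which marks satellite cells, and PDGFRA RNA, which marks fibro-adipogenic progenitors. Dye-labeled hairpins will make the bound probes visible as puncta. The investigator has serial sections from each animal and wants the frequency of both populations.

When a population is scarce, even a few false positives distort its frequency. Fixed muscle fluoresces strongly, which favors overnight hybridization chain reaction, but the customary 60 nM of each hairpin may then deposit nonspecific signal. Adhesion and uninitiated polymerization of unused hairpins are the likely causes. Since brief amplification makes authentic puncta fainter too, concentration is the variable to adjust first. Begin at 6 nM and retain the long incubation.

The required stock volume follows from V₁ = C₂V₂/C₁. Five slides take 500 µL, made from 496 µL of amplification buffer and 1 µL of each of four 3 µM hairpins. Before combining them, hold the hairpins individually at 95 °C for 90 seconds and rest them for half an hour at room temperature, shielded from light. Soak the tissue in amplification buffer meanwhile. Spread 100 µL of the mixture beneath each coverslip and allow 12 to 16 hours in a dark box at room temperature. Follow with four washes in 5× SSC containing 0.1% Tween 20, lasting 5, 15, 15 and 5 minutes. Apply a nuclear stain and an autofluorescence quencher, then mount.

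The case for 6 nM comes from a single laboratory, with no quantified gain, so it needs checking in muscle. Test 6, 20 and 60 nM on consecutive sections, with and without probes, and select the least that maintains detection of known positive cells. A section lacking hairpins shows how much background belongs to the tissue itself.

For scoring, reject cells that are bright in an unlabeled channel and assign puncta to dilated nuclear masks. Draw each threshold at the high tail of that marker's counts, then verify visually that the two populations look as expected and seldom overlap. Absolute transcript counting has not been validated at 6 nM. For that purpose, also try 60 nM for 45 to 90 minutes, and use integrated intensity wherever puncta stay fused.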